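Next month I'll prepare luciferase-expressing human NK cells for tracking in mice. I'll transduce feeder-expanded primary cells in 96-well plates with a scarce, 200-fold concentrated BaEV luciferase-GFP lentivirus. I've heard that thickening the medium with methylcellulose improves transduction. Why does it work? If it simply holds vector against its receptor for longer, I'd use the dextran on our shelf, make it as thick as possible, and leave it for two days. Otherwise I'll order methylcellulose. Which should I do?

The cause is not known. Longer contact between vector and receptor is a possibility that has not been demonstrated, and the polymer itself may play a part. Your choice can rest on the effects, which are much clearer.

Order the methylcellulose. At 3 centipoise (cP), it raises BaEV transduction of expanded NK cells roughly five- to eightfold, with no detectable effect on viability or killing. Dextran works slightly less well and would need its own optimisation. The benefit shrinks above 3 cP, and a second day of exposure adds nothing.

Five times the vector would only about double your transduction. Skip commercial enhancers as well, since most do less and they add nothing in combination. Keep BaEV, as thickening won't raise the NK maximum with VSV-G.

1. Prepare a 3% stock of 56 kDa methylcellulose in IMDM.
2. Find the percentage giving 3 cP from published values for that grade. Alternatively, time dilutions through a capillary viscometer at 37°C, where viscosity in cP is about 0.69 × sample time / water time.
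3. Calculate stock volume as final volume × target percentage / 3. Count the liquid that comes with the cells and vector.
4. After seven days of expansion, plate 100,000 cells per well in about 200 µL containing methylcellulose, vector and 100 U/mL IL-2.
5. Start with 1–2 µL of vector per well and titre on the NK cells themselves, because HEK293T titres understate BaEV activity. A low-titre preparation may need more.
6. Incubate for 24 hours, then wash with warm medium and restart expansion.
7. Count viable GFP-positive cells on day nine, since earlier expression exaggerates stable labelling.

Divide the number of labelled cells your mice require by that day-nine yield per well, and set up that many wells with methylcellulose at 3 cP for 24 hours.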